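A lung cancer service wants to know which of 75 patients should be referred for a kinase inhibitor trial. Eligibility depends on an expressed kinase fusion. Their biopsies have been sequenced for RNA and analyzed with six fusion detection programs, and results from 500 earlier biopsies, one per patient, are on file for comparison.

The natural first move is to discard pairs that any program reported often before. But if program i falsely reports a pair with probability pᵢ, the chance that somebody reports it is at least the largest pᵢ. The worst program can therefore disqualify a treatable patient.

False agreement requires coinciding mistakes, which are much rarer unless programs share errors. So retain program identities throughout, require k supporting programs in new biopsies, and only then filter on frequency, calculated as earlier biopsies with at least k supporters divided by 500. Tune k on confirmed fusions, checking that they survive both steps.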